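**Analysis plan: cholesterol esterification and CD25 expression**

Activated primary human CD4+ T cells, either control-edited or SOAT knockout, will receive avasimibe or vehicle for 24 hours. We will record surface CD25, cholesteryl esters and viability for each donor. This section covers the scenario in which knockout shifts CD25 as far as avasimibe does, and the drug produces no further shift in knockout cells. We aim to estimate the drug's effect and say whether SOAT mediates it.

**Basis for attribution.** Avasimibe also suppresses glucosylceramide synthase in this cell type, with a fall in plasma membrane hexosylceramide and a rise in ceramide. A SOAT claim resting on the drug alone would therefore require sphingolipid measurements and pactimibe and eliglustat comparisons. In this scenario, however, the genetic evidence answers the question. Removing SOAT reproduces the phenotype, and an effect on CD25 through another target should have persisted in the knockout cells. No additional arms are required.

**Estimation.** We will gate on live single cells and analyse log-transformed median CD25 fluorescence, treating the donor as the unit of replication. We will calculate three paired contrasts: avasimibe against vehicle in control cells, knockout against control under vehicle, and avasimibe against vehicle in knockout cells. Each will be presented as a fold change with a 95% confidence interval, alongside ester content and viability.

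**Reporting.** We will give the first contrast as the drug's effect on CD25 and attribute it to SOAT inhibition.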